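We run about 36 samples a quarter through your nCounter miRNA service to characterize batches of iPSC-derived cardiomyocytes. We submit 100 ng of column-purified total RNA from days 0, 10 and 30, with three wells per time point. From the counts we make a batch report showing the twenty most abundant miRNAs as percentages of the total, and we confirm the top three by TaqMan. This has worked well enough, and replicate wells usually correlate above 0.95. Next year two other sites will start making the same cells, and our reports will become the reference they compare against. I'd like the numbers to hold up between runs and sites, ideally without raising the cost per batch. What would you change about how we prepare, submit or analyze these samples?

The biggest improvement would be to report each miRNA relative to a shared reference RNA. Probes differ in ligation and hybridization efficiency, so percentages of total counts aren't true abundances, and a change in one dominant miRNA shifts all the others.

- Make a large RNA pool from all three time points of several good batches, store single-use aliquots at -80 °C, and share it with both sites. Run it on every cartridge, replacing one day 0 well per batch to keep costs level.
- Normalize to the geometric mean of a fixed set of well-detected miRNAs that are stable in your existing data, then report log2 ratios to the pool.
- Track a fixed list, including miR-302 family members for pluripotency and miR-1, miR-133a, miR-208b and miR-499a for cardiac identity.
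- Set acceptance ranges from independent batches. Correlations above 0.95 can hide severalfold differences because abundant miRNAs dominate them.
- Keep 100 ng, but standardize harvest timing, fluorometric quantification and one extraction kit that retains small RNAs. Aim for a 260/230 above 1.8, since carryover inhibits ligation.
- Redirect the TaqMan assays to two identity markers and a stable normalizer. Confirming only the top three can't reveal an abundant miRNA the panel misses, which would inflate every other percentage. Check once by TaqMan any expected marker that is absent or near background. If it proves abundant, estimate its counts from its qPCR ratio to two well-detected miRNAs, label it qPCR-derived and recompute any percentages.

Before launch, have all three sites extract matched frozen pellets to separate handling differences from cell differences. Whenever the reagent lot or pool changes, run old and new side by side.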